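Imaging a fluorescent lamin is meant to show whether it joins the meshwork lining the nucleus. But many lamins also have a lipid anchor, which can hold a poorly assembling mutant at the nuclear rim anyway. The fault appears once the anchor is removed. My note from this reading is that a test of the end result can pass a broken part if something else delivers that result.

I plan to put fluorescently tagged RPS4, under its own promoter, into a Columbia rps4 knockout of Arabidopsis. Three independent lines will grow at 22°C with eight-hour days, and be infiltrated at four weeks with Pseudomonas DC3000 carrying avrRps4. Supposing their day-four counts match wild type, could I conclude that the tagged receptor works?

I would be judging one component by an outcome that has other sources, and wherever those operate, a dead component looks alive. Restricted bacterial growth is my rim signal, and Columbia's backup resistance, partly due to the gene SNC1, is my anchor. So no, I might be approving a useless fusion.

Unlike the anchor, this backup is only partly removed by the obvious mutation, knocking out SNC1, but it happens to be sensitive to warmth. The knockout can resist like wild type at 22°C and be fully susceptible at 24°C, where wild type still resists. Labs' results are mixed, so I must check that here.

I'll grow and infect at 24°C, logged at leaf height, and include the untransformed knockout. Every line gets both avrRps4 and empty-vector bacteria. I'll credit the fusion only if it restores protection that the knockout has lost in the same run.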